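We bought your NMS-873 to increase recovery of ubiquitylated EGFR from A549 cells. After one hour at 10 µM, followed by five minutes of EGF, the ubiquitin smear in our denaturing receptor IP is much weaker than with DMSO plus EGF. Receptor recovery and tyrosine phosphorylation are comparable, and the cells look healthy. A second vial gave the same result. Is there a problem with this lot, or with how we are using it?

This is most likely a real effect of the pretreatment, and a faulty lot is unlikely. Inhibiting p97 causes ubiquitylated proteins to accumulate, which probably ties up the cell's free ubiquitin. EGF triggers a rapid burst of new ubiquitylation by CBL, so after an hour of NMS-873 the receptor could be phosphorylated normally yet receive less ubiquitin. That fits your comparable receptor recovery and phosphorylation.

This does not happen with every substrate or cell type, so check it with leftover whole-cell lysates. Blot for total ubiquitin on a gel that retains the 8.5 kDa monomer, and for ubiquitylated histone H2A or H2B. More high molecular weight conjugates, with less monomer or modified histone, would indicate that the compound is active and the pool is depleted. The same loss of EGFR signal with an unrelated p97 inhibitor, such as CB-5083 at 1 to 2 µM, would also argue against a lot problem.

If only NMS-873 has the effect, consider its known off-target inhibition of mitochondrial respiration. Normal receptor phosphorylation makes severe ATP loss unlikely, but use fresh medium containing glucose. If conjugates do not accumulate at all, check for precipitation and send us the lot number and blots so that we can investigate.

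For better recovery, we recommend leaving NMS-873 out. Little EGFR has been degraded at five minutes, and its later degradation is mainly lysosomal, so there is little for the inhibitor to rescue. MG132 pretreatment can deplete ubiquitin in the same way. Instead, serum starve the cells, stimulate with 100 ng/ml EGF for two to five minutes, and lyse immediately in hot 1% SDS. Dilute tenfold into Triton buffer containing 20 mM fresh NEM for the IP, and use wet transfer, as the modified receptor is large.

If you also want to study p97 itself, try 1 to 5 µM added together with EGF and follow the receptor for 15 to 60 minutes, monitoring free ubiquitin alongside. Adding it this late may not fully avoid the problem, so first confirm that the five-minute smear is at least as strong as with DMSO plus EGF.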